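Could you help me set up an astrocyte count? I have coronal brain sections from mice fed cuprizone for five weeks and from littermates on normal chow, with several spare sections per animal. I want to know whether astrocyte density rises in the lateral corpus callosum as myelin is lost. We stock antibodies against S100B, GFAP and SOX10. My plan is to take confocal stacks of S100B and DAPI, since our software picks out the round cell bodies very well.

Choose the marker by how many astrocytes it labels in the lateral callosum, which here means starting with GFAP. S100B labels nearly all GFAP-positive cells at the demyelinating midline, but laterally it can miss roughly a third, and possibly more in untreated mice. If cuprizone changes the share expressing it, your count could move while the true number stays put. The evidence for these proportions is limited, so check your own tissue and do not use them as correction factors.

1. Stain spare sections from both diet groups for GFAP, S100B, SOX10 and DAPI. Image at a fixed distance from the midline, and keep any midline fields separate.

2. Exclude SOX10-positive cells, since S100B also labels some oligodendroglia. This removes false positives but recovers no unstained astrocytes.

3. Count the remaining cells with GFAP only (G), S100B only (S) and both (B). S100B coverage is (S+B)/(G+S+B), and GFAP coverage is (G+B)/(G+S+B). Both are upper bounds, because cells with neither marker are invisible.

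4. Use the marker whose coverage is high and similar on both diets. If neither qualifies, consider ALDH1L1 and validate it in the same region.

5. Adapt the software to that choice. GFAP spares the nucleus, so segment DAPI nuclei in three dimensions and score a shell around each. Require signal continuous with a cell body or emerging processes, because reactive fibers also run past unrelated nuclei.

6. Compare the output with blinded manual counts in each group, and count by hand if the software fails. Agreement confirms only the scoring, since you and the software both miss unlabeled cells.

7. Report the density of marker-positive astrocytes. GFAP rises with reactivity and can also miss cells, so confirm any difference with an independent marker before concluding that total number has changed.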